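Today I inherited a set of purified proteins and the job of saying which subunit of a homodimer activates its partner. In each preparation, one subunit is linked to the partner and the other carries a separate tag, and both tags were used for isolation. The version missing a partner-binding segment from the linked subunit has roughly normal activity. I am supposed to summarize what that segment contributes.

I cannot call the segment dispensable until I know this mutant stays assembled. Partner contacts can hold everything together, so even a deletion outside the dimer interface may free the unlinked subunit after purification. It would form wild-type dimers that might cover the defect. I will check every construct by size exclusion with multiangle light scattering under assay conditions, and interpret only single species of the correct mass. Anything else gets reported as a mixture. Masking itself would remain unproven, so I would probe it by titrating wild-type dimer into a double deletion.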